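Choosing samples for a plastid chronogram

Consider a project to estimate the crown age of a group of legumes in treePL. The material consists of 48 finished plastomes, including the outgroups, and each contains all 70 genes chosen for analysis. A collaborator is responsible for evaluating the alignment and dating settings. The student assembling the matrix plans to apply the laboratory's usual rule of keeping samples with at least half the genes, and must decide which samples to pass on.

Count the genes in each sample first, because those counts determine whether the inclusion rule can affect anything. Here every count is 70 out of 70.

The rule matters when recovery is uneven. Raising the threshold then removes taxa and changes the amount of missing data. For incompletely recovered mitochondrial genes in one plant family, dated in treePL with a single fossil, moving from about half to four-fifths of the genes lowers the crown age by around 30% with little effect on the backbone. Patchy matrices are therefore worth dating at roughly 15%, 50% and 80% completeness.

In this project, those thresholds correspond to 11, 35 and 56 genes, and all 48 samples pass each one. The three matrices would be identical, so dating them would simply repeat one analysis. Alignment, smoothing and calibration bounds are separate questions that the collaborator already covers.

The student should apply the usual rule, note in the methods that gene recovery is complete, and hand over a single matrix containing all 48 samples.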